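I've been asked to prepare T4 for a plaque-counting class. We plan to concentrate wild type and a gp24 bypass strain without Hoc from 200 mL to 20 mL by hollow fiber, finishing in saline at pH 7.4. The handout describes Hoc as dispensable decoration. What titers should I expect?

That description comes from particles at rest, and mine will be pumped. Whatever matters only under strain looks unimportant when none is applied. Splicing inhibitors suppress stress granules, the RNA clumps in stressed cells, but resting cells have almost none to lose, so the effect goes unseen.

Here flow supplies the challenge, and Hoc may help the head withstand it. Promising tenfold gains for both tubes could leave students with sparse plates.

Wild type may approach tenfold, but T4 missing both gp24 and Hoc can lose infectivity in hollow fiber, by an amount I can't predict. I'll use gravity size exclusion for it, since plaque counting rarely needs concentration. Before any pumping, I'll pilot an aliquot beside wild type and track titer times volume: an unchanged titer after tenfold concentration would mean 90% lost.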